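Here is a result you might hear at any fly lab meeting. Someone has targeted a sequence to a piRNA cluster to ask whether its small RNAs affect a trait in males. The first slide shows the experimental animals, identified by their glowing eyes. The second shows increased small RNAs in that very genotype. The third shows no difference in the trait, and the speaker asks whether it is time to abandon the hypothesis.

Notice that the eyes still glow. A strong promoter remains in the cluster, where it can mask an effect despite overexpression. We know this from only one construct, but check before giving up. Take the marker out with Cre-loxP or editing, confirm by PCR that the insert stayed, and repeat both measurements alongside marked and parental flies of the same background. Judge the hypothesis on the marker-free animals. Back that up by elevating the RNAs at their original locus, accepting Kipferl loss only when replicate testis libraries from your tested genotype demonstrate the elevation.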